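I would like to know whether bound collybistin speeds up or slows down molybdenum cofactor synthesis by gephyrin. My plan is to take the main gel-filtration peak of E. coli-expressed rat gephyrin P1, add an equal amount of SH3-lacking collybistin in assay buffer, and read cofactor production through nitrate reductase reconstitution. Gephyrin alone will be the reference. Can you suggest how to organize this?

The usual choice of the main trimer peak could give you a misleading "no effect", because those trimers form no complex detectable by size exclusion without lipid.

Use the higher oligomers, at about 1.2 MDa. Despite resembling aggregate, they are enzymatically active and bind collybistin. Incubate 1.5 nmol of each protein in 90 µL on ice for 30 minutes, then run Superose 6 at 4°C. Confirm both in the void by gel, with no comparable peak from either alone.

For the greatest yield, also add 1.5 nmol of Folch fraction I in dodecyl maltoside micelles, with 0.01% detergent in the running buffer. This lets trimers assemble as well. Give every control the same lipid.

Is this certain to work? No. It produces complex under these conditions, but nobody can promise that the complex survives dilution into your assay. Rerun a sample at assay concentration and in assay buffer. If the proteins stay together, compare the complex with an equal amount of gephyrin from the same higher-oligomer pool.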